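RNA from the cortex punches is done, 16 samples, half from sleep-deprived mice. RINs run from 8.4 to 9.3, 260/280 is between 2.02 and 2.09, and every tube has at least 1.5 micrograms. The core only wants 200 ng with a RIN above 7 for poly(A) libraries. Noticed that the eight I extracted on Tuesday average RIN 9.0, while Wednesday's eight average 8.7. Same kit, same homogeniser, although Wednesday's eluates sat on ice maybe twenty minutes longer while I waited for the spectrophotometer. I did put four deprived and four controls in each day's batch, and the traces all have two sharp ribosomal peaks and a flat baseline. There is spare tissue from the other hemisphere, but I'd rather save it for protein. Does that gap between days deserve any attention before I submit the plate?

No, that gap needs no attention, so go ahead and submit the plate. A difference of 0.3 RIN units is about what you can see between runs of the same RNA, and even your lowest sample, at 8.4, is comfortably above the core's cutoff. Two sharp ribosomal peaks and a flat baseline confirm that the RNA is intact. Twenty extra minutes on ice is unlikely to have done anything to a clean eluate.

You also put four deprived and four control mice in each batch, so any effect of extraction day falls equally on both groups and cannot masquerade as an effect of sleep loss. There is no reason to extract again, and you can keep the other hemisphere for protein.

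For the submission itself, I would do the following:

- Dilute the samples to the same concentration in nuclease-free water, in the volume the core requests. Send around 300 to 500 ng if they will take it, which covers their own QC and the tendency of absorbance to read higher than a fluorescent assay.
- Mix treatment groups and extraction days across the plate, and ask for all 16 libraries to be prepared together and sequenced as one pool.
- Seal the plate firmly with foil rated for freezing, spin it down and send it on dry ice. Keep the remaining RNA at minus 80 °C in case a library needs repeating.
- Record extraction day and RIN in your sample sheet while the details are fresh.

When the counts come back, include extraction day as a term in the model alongside treatment, for example with the design ~ day + condition in DESeq2. It costs only one degree of freedom and absorbs any small batch difference. You should not need RIN as a covariate over such a narrow range. Higher Homer1, Arc and Bdnf in the deprived cortex will be a handy first check that the deprivation worked and the labels are right.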